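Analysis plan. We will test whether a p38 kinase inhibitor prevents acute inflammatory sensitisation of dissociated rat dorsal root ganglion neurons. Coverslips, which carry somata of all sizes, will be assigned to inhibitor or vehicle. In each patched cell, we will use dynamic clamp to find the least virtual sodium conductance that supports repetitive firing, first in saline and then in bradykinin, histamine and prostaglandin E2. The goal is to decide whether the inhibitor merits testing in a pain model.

The primary analysis will use transiently spiking neurons above 30 µm, whose threshold should roughly halve. Small putative nociceptors start near their tipping point, leaving little shift to block, and will be analysed separately. Because supporting evidence is limited, a vehicle pilot will confirm this choice.

In each condition, we will raise conductance, rechecking rheobase, until a rheobasic step evokes more than three spikes, then divide by capacitance. Cells firing repetitively with mediators alone will score zero and remain included. We will compare before-minus-during differences between treatments, adjusting for baseline, since log ratios fail at zero.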